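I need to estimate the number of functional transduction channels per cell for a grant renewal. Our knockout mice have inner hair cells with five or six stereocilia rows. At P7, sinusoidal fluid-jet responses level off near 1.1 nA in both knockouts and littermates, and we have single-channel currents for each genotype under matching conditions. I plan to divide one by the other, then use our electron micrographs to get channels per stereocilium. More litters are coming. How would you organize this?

Most people would divide the plateau current by the single-channel current, perhaps turning up the jet first to confirm the plateau. That could undercount your knockout's channels. Some rows may remain understimulated at the plateau, and stronger oscillation can tear them apart before they contribute.

Secure the numerator with your next litters. Choose a sinusoid that leaves the bundle cohesive, and deliver it twice, separated by a sustained step toward the tallest row. Reasonable first guesses are five cycles at 50 Hz and a 100 ms step at a quarter of peak drive. Cautiously enlarge only the step until the second response grows no further. Use identical timing in littermates.

From the mean peak-to-peak currents of the two bursts, calculate R = I2/I1. If R exceeds one only in knockouts, your matching plateaus probably conceal a difference. Reject sweeps that follow row separation or lasting current loss.

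Then calculate N = largest reproducible current / single-channel current. Treat N as a minimum, and channels per stereocilium as an average that cannot show which rows hold them. This approach has little validation, so run step-free pairs to see whether repetition alone explains the increase.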